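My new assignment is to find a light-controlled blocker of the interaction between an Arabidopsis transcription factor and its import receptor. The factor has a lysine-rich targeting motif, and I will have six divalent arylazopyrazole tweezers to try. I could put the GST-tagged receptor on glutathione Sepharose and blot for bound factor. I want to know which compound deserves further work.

I should screen by fluorescence anisotropy, preincubating labelled motif peptide with compound, titrating receptor, and dividing apparent KD by uninhibited KD. Most such tweezers stick to glutathione Sepharose, so blots could hide inhibitors. That experience comes from Importin α and Taspase 1, so I must check my plant pair. Any pull-down first needs bait-free beads plus prey, with and without compound, showing neither persistent yellow nor compound-dependent retention after washing. Since the peptide may be easier to inhibit, I will advance reproducible hits once they also block the full-length factor without resin.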